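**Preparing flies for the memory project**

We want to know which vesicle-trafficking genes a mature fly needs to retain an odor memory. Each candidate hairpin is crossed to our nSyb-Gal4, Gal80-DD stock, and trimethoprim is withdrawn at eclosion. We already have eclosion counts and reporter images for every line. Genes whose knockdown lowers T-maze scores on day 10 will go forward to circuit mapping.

1. Rear all crosses, including control RNAi, at 18°C on 1 mM trimethoprim. At 25°C repression is only partial, so faulty development could pass for forgetting.
2. At eclosion, switch to plain food at 25°C, which releases Gal4.
3. Require control-level climbing on day 1, because early weakness suggests premature knockdown.
4. Inspect each hairpin's cellular phenotype, such as vesicle-marker buildup, in larvae and new adults. Counts and reporters can overlook leak, and success with one line does not validate another.
5. Record developmental knockdown as strongly reduced, since traces can persist.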